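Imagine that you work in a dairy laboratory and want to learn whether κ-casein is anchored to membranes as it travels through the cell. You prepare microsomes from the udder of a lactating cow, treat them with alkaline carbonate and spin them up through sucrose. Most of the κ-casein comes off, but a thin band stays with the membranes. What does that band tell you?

It tells you less than you might hope. These vesicles are crowded with aggregated casein, and carbonate at pH 11.2 can fail to empty them. You can add saponin, DTT and molar potassium chloride and still have luminal protein left over. Some of it rises with the membranes, so your gradient cannot tell it from anchored protein.

What you must do is take the casein micelles apart while you open the vesicles. Use 0.1% saponin in 25 mM HEPES-KOH at pH 7.4, with 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Give it half an hour at 4°C, pellet for an hour at 110,000 g, wash, and float the membranes from 60% sucrose.

With rat material, you would expect this to clear β-casein and leave some αs1-casein attached. That knowledge is qualitative, and you have changed both species and protein, so check your markers. Has essentially all the soluble protein disulfide isomerase gone into the supernatant? Does calnexin still float? Only then does floating κ-casein argue for membrane association.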